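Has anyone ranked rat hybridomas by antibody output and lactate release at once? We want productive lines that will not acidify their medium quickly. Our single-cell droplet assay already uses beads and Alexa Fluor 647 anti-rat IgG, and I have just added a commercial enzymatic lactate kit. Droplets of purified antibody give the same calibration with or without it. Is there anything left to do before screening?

Yes, repeat that comparison using living hybridomas. Primary mouse B cells can wipe out A647 fluorescence across a droplet when lactate mix is present, although neither cells nor mix does so alone. The evidence is limited to those cells, that dye and one kit, so yours may be fine, but purified antibody cannot tell you.

Split your cultures, including the most metabolically active, between complete mix and mix lacking the kit. Photograph them at ten-minute intervals for the whole screening period, using nearby empty droplets to gauge bleaching. Follow the brightness of each entire droplet, since a bead ratio can look plausible while dye disappears.

Subtract the lowest later brightness from the starting brightness, divide by the starting brightness, and multiply by 100. Set your threshold three standard deviations above the median for occupied droplets without kit.

Cells over that threshold have unknown antibody output. Calling them nonproducers could cost you good lines, while deleting them could make a line look less glycolytic than it is. List the affected percentage for every line. If it is substantial, rank antibody production without the kit. Should you switch dyes, repeat the live-cell test.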